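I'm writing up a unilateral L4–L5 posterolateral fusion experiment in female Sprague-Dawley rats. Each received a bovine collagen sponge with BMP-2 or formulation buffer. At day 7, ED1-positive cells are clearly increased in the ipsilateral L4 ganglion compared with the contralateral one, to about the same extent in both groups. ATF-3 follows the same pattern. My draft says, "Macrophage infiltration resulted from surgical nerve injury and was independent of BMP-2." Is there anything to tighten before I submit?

**Best answer:** That sentence would credit surgery with macrophages that the sponge may have recruited. Every rat received collagen and buffer, a combination that can increase macrophages in the ganglion and spinal nerve although it probably touches neither. ATF-3 seems to back you up, but it can climb just as high after surgery with no sponge, when macrophage accumulation is lower. Your contralateral side had neither the exposure nor the implant, so it cannot tell them apart.

To find the cause, do the following.

1. Most importantly, run a surgery-only arm alongside the two sponge arms, with identical dissection and decortication.
2. Take tissue at approximately days 1, 3 and 7. Your single endpoint suits macrophages but can miss early injury and a BMP-2 transcript peak around day 3.
3. Score ED1-positive cells per tissue area in the nerve as well as the ganglion. Don't substitute CD68 qPCR, which may give only a trend.
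4. Work out surgery-only minus baseline for the operation, buffer sponge minus surgery-only for the implant, and BMP-2 sponge minus buffer sponge for the protein.
5. Do this for each marker. Matching ATF-3 with higher ED1 in the buffer arm than in surgery-only rats would contradict your draft.
6. Look at pain timing and inflammatory genes before implying damage, because these cells could be resorbing material or repairing tissue.

The evidence here is slim, so step 4 is also your check on this particular sponge. It measures collagen and acidic buffer together unless you add a saline sponge. Any claim about interaction would also need BMP-2 without a sponge.

If more animals are out of the question, write: "Macrophages increased in both implanted groups, with no detectable additional effect of BMP-2. The buffer-soaked sponge likely contributed, but our design cannot separate its effect from that of surgery."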